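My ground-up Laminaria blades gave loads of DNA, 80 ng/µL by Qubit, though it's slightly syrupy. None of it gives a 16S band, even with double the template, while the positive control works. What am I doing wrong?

You've most likely carried over alginate and other kelp polysaccharides, which make extracts syrupy and inhibit PCR. Doubling the template doubles the inhibitor, so try using less.

1. Run 1 µL each of 1:10, 1:100 and 1:1,000 dilutions in 25 µL reactions for 30 to 35 cycles. Add BSA at 0.4 µg/µL final, which helps with kelp polyphenols too. If a dilution works, just use it.

2. In the same run, spike 1 µL of neat extract into an extra positive control. If that band disappears or weakens, you've confirmed inhibition.

3. If dilution isn't enough, use an inhibitor removal column, or clean up with 2% CTAB and 1.4 M NaCl followed by chloroform extraction. Ethanol precipitation alone tends to bring the polysaccharides down with the DNA. An inhibitor-tolerant polymerase also helps.

4. If the spiked control amplifies normally but the dilutions stay blank, you probably have too little bacterial template, since most of that 80 ng/µL will be kelp DNA. Even swabbing damages kelp cells, so try shaking blade pieces for two hours at 25 °C in sterile PBS with 1% detergent and enzyme mix (BFR Peroxyvir). Clear debris (300 × g, 15 minutes), then spin the supernatant (10,000 × g, 10 minutes, 4 °C). Try QIAamp Fast DNA Stool on the pellet and judge by PCR, since inhibitor removal matters more than yield. If you need the internal bacteria too, use a soil kit on just 20 to 50 mg of wet tissue.

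Once you get a band, sequence a few samples and a blank before committing the rest, because kelp chloroplasts also amplify with many 16S primers. If they dominate, try the wash.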